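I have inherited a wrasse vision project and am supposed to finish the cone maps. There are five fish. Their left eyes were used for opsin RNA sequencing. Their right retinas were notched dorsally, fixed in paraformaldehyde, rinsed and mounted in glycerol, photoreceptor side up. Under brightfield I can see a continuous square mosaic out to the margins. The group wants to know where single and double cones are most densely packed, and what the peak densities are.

Cone densities can be trusted only when preparation has left the cones in place. Wholemount in situ hybridization puts that in doubt, because its processing appears to remove photoreceptors, lowering counts and sometimes shifting peaks. Had these slides been hybridized, I would use them to identify cone types and look for unhybridized retinas to count.

Here, all the RNA work was done on the opposite eyes. My slides have seen only fixative, buffer and glycerol, and the question concerns cone types that I can recognize by shape. Ordinary counting is right, and I can start with what I have.

First, I will trace the outline of each retina and record the dorsal notch so that all five maps share an orientation.

Second, I will set up an optical fractionator with a random start and a regular grid giving about 200 sites per retina. In each frame I will keep separate tallies of single cones and double-cone pairs, scoring each pair once.

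Third, I will calculate the coefficient of error, aiming for less than 0.1, and add sites if it is too high. Around the densest areas I will use a finer grid so that I do not step over a narrow peak.

Fourth, I will divide each count by the frame area in mm². A frame measuring 50 by 50 micrometres covers 0.0025 mm². The legend will state that double cones are reported as pairs.

Fifth, I will smooth the values with a Gaussian kernel matched to the grid spacing, then read the height and position of each peak from the smoothed map.

Finally, I will check that there are about two pairs per single cone, as a square mosaic predicts, and look at any dip in brightfield in case it is a dissection tear. Then I can compare the five fish and report the densities as measured.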